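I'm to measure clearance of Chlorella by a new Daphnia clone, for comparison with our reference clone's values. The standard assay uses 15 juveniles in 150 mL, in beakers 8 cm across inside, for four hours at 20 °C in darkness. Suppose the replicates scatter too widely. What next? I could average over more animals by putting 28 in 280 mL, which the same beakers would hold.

That preserves stocking density, but it changes the proportions of the space in which the animals move. When a rate is produced by behaviour, the enclosure can help to set it, and blanks won't reveal this, since they contain no animals to respond.

My top-up would take the water from 3.0 to 5.6 cm deep, and depth over diameter from 0.37 to 0.70. Young Daphnia are known to swim more slowly and clear less in relatively taller water, probably because they spend longer climbing, rest more and meet less food. I might get tighter replicates around a lower mean, and call the new clone a poor feeder.

Vessel shape changes grazing itself, even with oxygen and control algae unchanged, so the larger assay needs the old ratio, r. Using D = (4V/(πr))^(1/3), 280 mL calls for a diameter of about 9.9 cm and a depth of 3.7 cm. Widening enough to keep the old depth would overshoot and probably raise clearance.

Scaling in proportion is itself untested, so I'll first run the reference clone at both sizes together, with six grazed vessels and six grazer-free controls for each. If the sizes disagree, I'll measure both clones in the larger vessel.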